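# Measuring uncoupling when rotenone and antimycin have no effect

In intact cells isolated from tapeworm larvae, rotenone plus antimycin A can leave the oxygen consumption rate (OCR) unchanged. Subtracting the remainder as non-mitochondrial then makes real respiration appear absent. The mitochondria are active, since the uncoupler FCCP raises OCR and depolarizes them. In any system, residual OCR counts as non-mitochondrial only if the inhibitors actually blocked respiration.

The insensitivity is thinly documented and isn't established beyond unpermeabilized germinal layer cells of *Echinococcus multilocularis* strain H95. Its cause is unknown. Poor drug entry or alternative electron routes are possible, but so is a technical failure such as underdosing or inactive stock. Permeabilization or a different inhibitor regimen might change the outcome. In similar cells, keep the inhibitors by default and verify that they work before subtracting, which costs only a few wells.

To check, give FCCP-stimulated cells vehicle or the inhibitors at the usual dose and ten times that dose, and record for an hour. Include cell-free wells and mammalian cells given the same stocks. If neither cell type responds, replace the stocks and check the injection.

A workable Seahorse recipe without these inhibitors uses tapeworm cells equivalent to about 100 µg protein per well, in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Add 1.5 µM oligomycin, then inject the candidate, 0.5 µM FCCP or matched DMSO into separate wells. Titrate each compound separately, using 0.05–1.6 µM for FCCP, because similar peak responses can hide different potencies.

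From the readings around that last injection, calculate (OCR after − OCR before) / OCR before, making sure the denominator is well above cell-free background. This distinguishes uncouplers from vehicle, but any non-mitochondrial consumption stays in the denominator, and absolute mitochondrial respiration remains unknown. If you only need to know whether OCR rises, the simple difference compared with vehicle is also valid, because a constant background cancels.

Confirm uncoupling with the membrane potential dye TMRE. A workable protocol is 10 µM candidate or FCCP, or matched DMSO, for one hour, followed by 0.1 µM TMRE for 30 minutes, both at 37 °C under nitrogen. Wash three times, image, and divide each cell aggregate's integrated fluorescence by its area. Higher OCR with lower fluorescence indicates uncoupling. Include the concentration used for OCR too, since depolarization at 10 µM does not establish it at lower doses.

If the inhibitors lower OCR to a clear plateau that an uncoupler cannot raise, as in most mammalian lines, use the standard subtraction at the dose and time that worked. If only the mammalian controls respond, skip the subtraction, report the rise against vehicle and confirm it with TMRE.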